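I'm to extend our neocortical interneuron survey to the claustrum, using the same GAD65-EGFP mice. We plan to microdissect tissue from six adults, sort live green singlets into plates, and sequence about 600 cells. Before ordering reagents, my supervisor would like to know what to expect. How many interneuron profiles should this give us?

Answering "600, less technical failures" assumes that a label stays exclusive when I take it somewhere new. Yet its validation covered only the populations present in the original setting, and others may display it too. Plant biologists meet this with root nodules: pink normally means that symbiotic bacteria are inside, but cytokinin-treated chickpeas can make pink, uninfected imitations.

If excitatory claustral cells are green, they'll occupy wells that I've promised to interneurons, and I might even describe them as a new subtype. So 600 is a ceiling.

In the basolateral amygdala, about a third of this line's fluorescent cells appear to be principal neurons, and nobody knows why. I can't carry that number to the claustrum, but it is reason enough to check. Before ordering, I'll stain sections from several mice for CaMKII and interneuron markers, confirming with Slc17a7 and Gad1 probes. With an excitatory fraction p among green cells, I'll forecast roughly 600 × (1 − p), subject to dissociation bias and losses. Each sequenced cell will then be classed by Slc17a7 versus Gad1, Gad2 and Slc32a1, however green it was.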